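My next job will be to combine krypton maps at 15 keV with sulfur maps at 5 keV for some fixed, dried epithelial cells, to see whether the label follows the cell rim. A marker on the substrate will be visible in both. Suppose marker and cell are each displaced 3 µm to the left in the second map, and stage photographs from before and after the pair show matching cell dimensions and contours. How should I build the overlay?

First I should ask whether moving one image can really make it fit the other. It couldn't if the cell had changed size. Fixed, dried HeLa cells can appear to contract during a 5 keV scan, and a substrate marker says nothing about that. Experience is mixed across labs, which is why each setup needs its own before-and-after comparison.

In this case the photographs supply that comparison. The cell has the same size and shape at the end as at the start. It is also displaced by the same distance, in the same direction, as the marker. That is a rigid offset of the stage or beam, which is exactly what marker alignment corrects.

I'll find the marker's centre in each map, subtract the coordinates and move the second map 3 µm to the right. Then I'll confirm that the marker images coincide. There is no reason to stretch either map, or to repeat the scans in another order.

I'll use the translated overlay to read the krypton's position against the rim.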